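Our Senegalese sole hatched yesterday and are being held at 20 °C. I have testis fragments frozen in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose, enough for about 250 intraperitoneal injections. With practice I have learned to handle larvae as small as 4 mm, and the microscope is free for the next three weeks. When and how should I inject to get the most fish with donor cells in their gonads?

Let them grow to about 5.2 mm and catch the start of metamorphosis. You can expect donor cells in roughly a quarter of such recipients. Injecting at 4 mm would probably give fewer than half as many positives, despite the immature immune system, and waiting until metamorphosis ends is similarly costly.

The right stage comes around day 10 at 22 °C. For your cooler tanks, consult hatchery records or use days ≈ 220 / temperature in °C, which suggests day 11. That rule is untested and the exact peak is uncertain, so look daily from day 8. Accept early eye migration, but pass over fully settled fish.

On the day, thaw and dissociate the fragments and stain the cells with PKH26. Give larvae one minute in 75 mg/L MS-222 in seawater, then deliver about 13 nL through a ground needle with a 40–60 µm opening. Keep replicate batches near 20 °C beside uninjected siblings. After three weeks, report survival and, separately, the proportion of examined fish with gonadal labelling above the controls' background.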